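Reading hastily, I'd take a missing single-molecule fluorescence peak to mean that a mutation abolishes one of a protein pair's two binding orientations. But the reporting dye can itself destabilise that orientation, which may still predominate in the undyed mutant.

I'd also misjudge a Toxoplasma kinase as needless for gliding, because destroying it through a large degradation tag leaves movement unchanged. The tag has already impaired gliding, probably by its bulk. Both labels take something away before anyone looks.

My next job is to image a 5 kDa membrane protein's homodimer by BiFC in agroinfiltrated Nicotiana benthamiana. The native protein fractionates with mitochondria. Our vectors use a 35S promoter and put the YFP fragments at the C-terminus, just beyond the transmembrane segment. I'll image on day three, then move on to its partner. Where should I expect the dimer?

My fragments are the dye and the degradation tag, and mitochondrial delivery is what they might take away. So I can't count on mitochondria. Such a dimer can appear at the ER with C-terminal tags and at mitochondria with N-terminal ones, probably through a masked targeting signal. That rests on little evidence, but I could mistake diversion for a discovery.

I'll build both terminal versions and include an ER marker. With the partner, reciprocal pairings may both fluoresce in different places, so each gets imaged against every marker, whichever fragment is smaller. I'll also titrate from a total OD600 of 0.3 before assigning any location.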